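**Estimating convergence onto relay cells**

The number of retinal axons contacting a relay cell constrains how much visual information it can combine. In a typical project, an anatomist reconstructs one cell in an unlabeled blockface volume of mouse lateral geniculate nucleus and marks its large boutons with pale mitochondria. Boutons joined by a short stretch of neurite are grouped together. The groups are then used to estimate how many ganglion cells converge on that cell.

Establish each group's origin before counting it. Interneuron dendrites bear terminals, known as F2 boutons, that reach retinal dimensions and may lack dark mitochondria. A string of them can pass for an additional retinal axon and inflate convergence. Vesicle shape and synaptic symmetry are often too poorly resolved to expose the mistake.

Begin with pale and ambiguous boutons of all sizes, since retinal boutons can be small. Inspect each one's entire membrane, and assign any with both incoming and outgoing synapses to the F2 class. Next, extend the remaining groups toward their source. Reaching a dendrite with presynaptic sites indicates an interneuron, whereas an axon whose mitochondria stay pale supports a retinal assignment.

Give the number of supported axonal segments, then that number plus the unresolved groups. This interval expresses only uncertainty about identity, and separate segments may still join outside the volume. Without screening, describe all groups as putatively retinal.

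The evidence for this confusion is sparse and varies between laboratories. Assess it locally by rating the mitochondria of verified interneuron terminals with their identities hidden.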